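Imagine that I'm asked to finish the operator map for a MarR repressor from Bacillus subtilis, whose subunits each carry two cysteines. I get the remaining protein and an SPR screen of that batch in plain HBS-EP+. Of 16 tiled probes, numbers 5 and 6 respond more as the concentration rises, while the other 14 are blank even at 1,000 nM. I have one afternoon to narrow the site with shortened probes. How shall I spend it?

Two neighboring positives in a tiled screen typically arise when both probes carry the same site in their overlap. The blanks on either side show that the protein is discriminating between sequences.

Cysteines can complicate this sort of screen, as an oxidized repressor may light up the whole promoter until DTT is added. But this very batch already leaves 14 probes blank at the highest concentration in ordinary buffer. Its site is in plain view, so I'll stay with HBS-EP+ and give the afternoon to the boundaries.

I'll start from the sequence common to probes 5 and 6 and use duplexes trimmed stepwise from either end. Each will get 10, 100 and 1,000 nM protein at 50 µL/min, with a minute of binding and a minute of dissociation.

Since the probes differ in length, I'll calculate each one's Rmax as captured DNA response × (dimer mass/probe mass) × 0.78, then express the late, reference-subtracted signal as a percentage of it. I'll mark the operator's edges where further trimming makes that percentage fall away.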